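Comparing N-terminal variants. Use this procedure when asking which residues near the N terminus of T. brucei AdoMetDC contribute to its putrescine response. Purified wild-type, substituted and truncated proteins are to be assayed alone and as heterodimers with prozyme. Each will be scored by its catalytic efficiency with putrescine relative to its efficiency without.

A ratio measured straight after mixing could make a responsive variant look impaired. The purified enzyme is reported to reach its full putrescine-stimulated activity after a warm preincubation that leaves basal activity unaltered.

1. Dilute lone enzymes to 20–40 µM and heterodimers to 0.05–15 µM. For comparability, always use 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40.

2. Incubate every protein with and without 4 mM putrescine for 2 h at 37°C, and only then add substrate. This guards against missing part of the response.

3. Compare each ratio with the matching wild type. Expect about 20-fold for wild-type enzyme alone, but hardly any response from its heterodimer, even after waiting. Some mutant heterodimers respond roughly 20- to 40-fold.

4. Check weak responders at a longer incubation, since not every form is known to plateau by 2 h. An N-terminal deletion can leave only about threefold stimulation despite preincubation.

5. Assign roles to residues from the preincubated pairs, and state the timing with each ratio.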